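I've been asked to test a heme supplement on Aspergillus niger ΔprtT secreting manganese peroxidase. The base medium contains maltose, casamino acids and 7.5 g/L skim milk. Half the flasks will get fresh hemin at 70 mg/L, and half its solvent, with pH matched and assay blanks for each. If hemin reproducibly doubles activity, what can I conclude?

This is an addition compared with its absence, where accompanying bulk can masquerade as specific activity. Hemoglobin can mislead that way: soy or milk can reproduce its boost without heme, and a weak albumin control conceals the fact. Labs disagree on this, so a hemoglobin result needs checking.

But that mistake requires extra protein in the treated flasks. Mine all contain the same milk, and hemin brings no protein. A gain from hemin on top of protein is just the evidence that justifies attention to heme. I'll run it as written, and if activity doubles, conclude that heme supply limits active enzyme yield in this medium.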